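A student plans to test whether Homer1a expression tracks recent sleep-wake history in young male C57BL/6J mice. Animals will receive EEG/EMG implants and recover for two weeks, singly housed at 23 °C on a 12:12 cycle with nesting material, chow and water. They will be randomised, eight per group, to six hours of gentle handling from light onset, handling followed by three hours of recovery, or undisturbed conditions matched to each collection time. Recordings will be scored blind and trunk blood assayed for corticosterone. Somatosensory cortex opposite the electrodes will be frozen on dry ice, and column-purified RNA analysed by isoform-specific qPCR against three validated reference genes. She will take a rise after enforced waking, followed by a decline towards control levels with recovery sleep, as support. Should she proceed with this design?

Homer1a is induced by neuronal activity, so what matters is what each mouse's cortex experiences before freezing. A mouse handled from light onset stays awake when it would normally sleep most, and six hours is ample for the transcript to accumulate. Once left alone, it will probably groom, settle into its nest and sleep deeply. Because the message is fairly short-lived, three hours should reveal a decline even if settling takes a while. Her prediction does not require a full return to baseline, and the EEG will show how much sleep occurred.

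Collection could disturb that state, since sleeping animals wake when picked up. However, Homer1a requires transcription through a long stretch of gene and takes roughly tens of minutes to build up. The brief arousal of an ordinary collection should add little, and freezing halts further change. Isoform-specific primers keep the constitutive Homer1 transcripts from diluting the response.

Stress is a more plausible competitor, because a handled mouse is both awake and disturbed. Terminal corticosterone gives only a snapshot, but it will help flag a large difference between groups. Handling also stimulates the whiskers and skin, which could enlarge the response in somatosensory cortex. That would matter if she claimed an effect of waking independent of sensory experience, but she is asking only whether expression follows recent sleep and waking.

The clock advances during recovery, yet undisturbed controls at each collection time separate that drift from the effect of sleep. Surgical irritation should be small after two weeks, particularly in the opposite hemisphere, and all groups share it. Likewise, 23 °C is cool for a lone mouse, but nesting material lets it keep warm enough to sleep normally.

I am fairly confident that none of these risks would create or conceal the predicted pattern. She should proceed as planned, and a rise followed by a decline, each judged against its time-matched control, would reasonably support her hypothesis.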